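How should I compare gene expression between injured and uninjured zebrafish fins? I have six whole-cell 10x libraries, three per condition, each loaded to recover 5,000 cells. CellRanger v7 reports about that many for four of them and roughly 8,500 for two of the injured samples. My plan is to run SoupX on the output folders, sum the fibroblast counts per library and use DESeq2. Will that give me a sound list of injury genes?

**Best answer:** Pseudobulk is suitable, but fix the cell calls in those two libraries first. Their surplus may be nearly empty droplets, which SoupX reads as heavily contaminated cells. Its estimate can rise severalfold, and the resulting overcorrection of injured samples could masquerade as an injury response.

Plot a histogram of log UMIs per called barcode for each library. Where extra calls come with a separate low peak, rerun `cellranger count` with `--force-cells=6000`, about 20% over your target. This cap matters most. Some of the low peak should survive, so raise the number if it disappears.

Next, place a threshold at each library's own trough. Cluster provisionally and discard barcodes below it, unless distinctive markers identify real RNA-poor cells. Recluster, then give SoupX the retained counts, their clusters and the full raw matrix.

Read the `autoEstCont` estimate before running `adjustCounts`. Whole cells commonly give 0–10%. Support for this approach comes from one tissue, so confirm that nearby caps give similar estimates. Then round the corrected counts, sum them and run DESeq2.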